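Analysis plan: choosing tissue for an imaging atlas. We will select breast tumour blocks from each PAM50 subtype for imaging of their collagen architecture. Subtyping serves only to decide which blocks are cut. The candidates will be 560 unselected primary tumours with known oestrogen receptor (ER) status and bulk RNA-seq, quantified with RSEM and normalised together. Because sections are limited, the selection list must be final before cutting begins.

Blocks will be chosen after two rounds of classification. A single round, centred on a random ER-matched subset, would make the list partly a product of the draw. In RNA-seq, about 5% of calls differ between draws even with hundreds of reference tumours, because small reference shifts tip tumours lying between two subtypes.

For the first round, we will subtract from every log2 profile the gene medians of 120 ER-positive and 80 ER-negative tumours picked at random. Each tumour will take the PAM50 centroid with the highest Spearman correlation.

For the second, we will compute subtype means for each gene from all 560 uncentred profiles and average those means equally, excluding Normal-like if scarce. This average of within-class averages will be subtracted from the original log2 profiles before reclassification. It brings disagreement between runs down to about 1–2%, a gain in repeatability that does not prove biological correctness.

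We will archive the reference for identically processed additions, mark near-ties on the selection list, and cut blocks according to the second-round calls.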